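To learn what a fruit fly's neurons do, geneticists block their output with tetanus toxin and compare the animals with others carrying an inactive form. That form can dull behaviour too, perhaps through indirect toxicity, so only toxin-free animals reveal the full loss. Any baseline can conceal an effect by sharing it.

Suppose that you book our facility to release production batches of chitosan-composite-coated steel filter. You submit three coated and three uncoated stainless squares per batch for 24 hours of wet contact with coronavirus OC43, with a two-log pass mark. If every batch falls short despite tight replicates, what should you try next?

Before reformulating, examine the blank, which is itself a material in prolonged contact with the sample. A blank that does part of the job lowers every score. Your uncoated squares occupy the position of the inactive-toxin flies, and you could be rejecting sound batches.

Bare stainless filter can remove four to five logs of OC43 under these conditions, so scoring zero against it doesn't establish failure. Request a time-zero recovery and three sterile plastic dishes, handled and timed exactly like your squares. These separate ordinary decay from the steel's activity.

Unlike an insertion in a fly, the troublesome exposure is easy to change. If steel falls well below plastic, request our drying test, with 75 µL on 2.5 cm squares, uncovered for about three hours. Confirm that steel now tracks plastic, then set a separate pass mark for this nonstandard test.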